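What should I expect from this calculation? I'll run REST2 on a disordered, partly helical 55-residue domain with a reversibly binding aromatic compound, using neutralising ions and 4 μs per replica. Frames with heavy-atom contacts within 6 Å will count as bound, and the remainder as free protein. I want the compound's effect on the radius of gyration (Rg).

Your "free" sample is a by-product of sorting. With limited sampling, removing one kind of member can leave the rest unrepresentative.

If the compound preferentially takes compact chains, expect bound frames to look smaller even without real contraction. That is probably why unbound frames can be about 1 Å more expanded than the protein simulated alone, despite passing convergence tests. Your offset may differ in size or sign, but it could be your entire signal.

Add an equally long run without the compound, preserving force field, box and temperature ladder, and measure bound Rg against that, with blocking errors. Until then, call the compound's effect undetermined. Don't be surprised if the difference is zero within error. Plot Rg and helicity together for both ensembles, because the compact helical fraction may rise regardless.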